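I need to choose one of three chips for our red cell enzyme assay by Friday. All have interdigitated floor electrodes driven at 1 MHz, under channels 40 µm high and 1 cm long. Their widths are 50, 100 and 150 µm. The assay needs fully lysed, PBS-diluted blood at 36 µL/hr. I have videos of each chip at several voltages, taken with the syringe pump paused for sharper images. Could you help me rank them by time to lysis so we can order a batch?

Please base the order on new recordings with the pump running. During a pause, negative dielectrophoresis holds cells over the weak-field electrode centres, away from the edges that would lyse them in flow. Any eventual rupture may be thermal, so your ranking could favour whichever chip overheats first.

1. Run each at 36 µL/hr. Dividing by cross-section gives 5, 2.5 and 1.7 mm/s, with transit times of 2, 4 and 6 seconds.
2. Check that intact cells pass through, then apply full voltage and film inlet and outlet for several transits.
3. Accept a setting if incoming cells continue, outgoing cells vanish, and nothing gathers on the electrodes. Cells must return after power-off.
4. Cool the chip and retest about 1 V lower until cells escape.
5. Repeat at slower and faster flows to learn your margin. Do not assume that a speed limit transfers between widths.

Choose the chip with the lowest threshold at your throughput, verified by counting effluent cells. Its outlet must stay well short of 50 °C, and cool enough for your enzyme, throughout an assay run.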